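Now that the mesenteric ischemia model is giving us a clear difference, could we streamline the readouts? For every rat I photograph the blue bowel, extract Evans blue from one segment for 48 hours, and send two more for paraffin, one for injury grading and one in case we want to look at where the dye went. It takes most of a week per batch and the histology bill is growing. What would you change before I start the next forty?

Yes. I'd drop the second paraffin segment first, which halves your blocks. In post-ischemic kidney, leaked Evans blue can be invisible by brightfield in thin paraffin sections even when the organ is dark blue. Bowel may differ, so check one unstained section from a very blue segment you've already embedded. Keep extraction for leak and one H&E for injury.

1. Freeze the spare segment in OCT instead, and store it at −80 °C. If you ever need localization, cut cryosections and image them unwashed in the far-red channel. Or immunostain the grading block for albumin, the protein the dye binds. Quench endogenous peroxidase and include sham and no-primary controls, since trapped blood also turns DAB brown.
2. Shorten extraction to 24 hours in formamide at 55 to 60 °C, using a fixed volume per tissue weight. First read the same few extracts at 24 and 48 hours, including your bluest samples. If they agree within about 10%, switch. Otherwise, mince finer or run the 48 hours over a weekend.
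3. Weigh and freeze the extraction segments at harvest, then run them in one or two batches with groups mixed. Spin them down and read at 620 nm, with a 740 nm correction and standards on each plate. This should save the most time.
4. Take one standardized photograph with a ruler, and skip image analysis unless affected length is an endpoint.
5. Fix the grading segments for 24 to 48 hours, hold them in 70% ethanol, and submit them together. Ask for three rings per rat in one block and one slide, then score blind on the Chiu/Park scale.

If histology only confirms that the model worked, you could process a random subset chosen in advance, perhaps five or six per group, and bank the rest. If you'll claim that a treatment protects the mucosa, grade every rat, since leak and injury can change independently.

Keep dye dose, circulation time, vascular flush and sampling position unchanged so the forty remain comparable with your earlier rats. Do save a little plasma from each, as it lets you tell a poor injection from real protection.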